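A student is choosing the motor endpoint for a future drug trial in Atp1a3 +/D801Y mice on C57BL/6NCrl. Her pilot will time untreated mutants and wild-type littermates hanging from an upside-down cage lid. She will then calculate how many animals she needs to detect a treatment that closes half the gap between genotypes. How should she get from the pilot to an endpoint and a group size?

**1. Can she put the lid times straight into a power calculation?**

That is the usual first move, but expect no significant gap for a drug to close. These mutants nevertheless have a large deficit, falling much sooner than wild types from a thin rod. On the lid they move less and sometimes hook their hind paws and wrap their tails, which probably helps them remain there.

**2. What should the pilot include?**

She should film and score those behaviors, and give the same mice a rod test, with order balanced and rest between tests. A metal rod, 3 mm by 36 inches, goes between posts 24 inches above padding. Each mouse gets three trials of up to 60 seconds, scored for fall time, hindlimb lifting and travel. Reaching a post counts as success.

**3. Which numbers should set the group size?**

If only the rod separates her genotypes, it supplies the endpoint. She should call that endpoint motor performance, since early falls need not mean weakness, and size the trial from half the rod gap and the variation between mice.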